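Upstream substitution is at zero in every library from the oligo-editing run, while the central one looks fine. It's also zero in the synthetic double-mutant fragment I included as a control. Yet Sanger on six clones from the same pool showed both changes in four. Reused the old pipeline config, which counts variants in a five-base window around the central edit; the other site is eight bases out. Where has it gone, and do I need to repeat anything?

Your pipeline is almost certainly not counting it. A site eight bases out falls outside the five-base window, which explains why even the synthetic double mutant reads zero. Sanger shows that the edit is real.

You should only need to repeat the analysis. Widen the window to about 15 bases either side, check that double mutants aren't filtered out as imperfect matches, and rerun the existing FASTQs. Run the control first, expecting nearly 100% for both changes, and count reads carrying both to get your co-editing rate.

If the control stays at zero, view its alignments in IGV. A visible substitution points to coordinates or filters, while missing coverage suggests trimming or masking. You would only need new libraries if a primer overlaps the site or the reads don't reach it.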